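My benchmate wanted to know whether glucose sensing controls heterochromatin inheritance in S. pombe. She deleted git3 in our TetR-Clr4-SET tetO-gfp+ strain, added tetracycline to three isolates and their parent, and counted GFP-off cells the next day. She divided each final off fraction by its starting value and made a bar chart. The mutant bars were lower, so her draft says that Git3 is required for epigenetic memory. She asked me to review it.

The chart does not support that claim until we see the starting distributions. Loss of Git3 lowers Epe1, but it also weakens silencing of this reporter before tetracycline is added, which epe1Δ does not. Cells that began poorly silenced can look as though they forgot. Her division cannot make different chromatin states equivalent, and a small denominator makes the ratio unstable.

She should fix the off gate at the 99th percentile of GFP-negative cells and overlay each untreated isolate with silenced wild type and an unsilenced control. The defect is thinly documented and unexplained, so its size needs measuring in her isolates.

If the baselines match, the ratio can stay, compared by doublings as well as hours. If they are shifted, as I expect, the draft should say, "git3Δ impairs initial silencing, and its effect on inheritance is unresolved." She should not claim that memory is absent.

If there is a distinct off peak, she could sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline. Any conclusion would cover only those cells.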